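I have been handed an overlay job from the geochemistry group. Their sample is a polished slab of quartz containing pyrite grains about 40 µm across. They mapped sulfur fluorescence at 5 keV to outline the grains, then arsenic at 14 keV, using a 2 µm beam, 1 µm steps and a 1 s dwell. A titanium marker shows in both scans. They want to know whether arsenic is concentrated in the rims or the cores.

The sequence makes me pause, because I would avoid it with fixed, dried cells. Those can shrink under a 5 keV beam, possibly from the greater dose, leaving a later map of surface label inside the earlier outline. Aligning on a marker would not rescue that, so I would take the high-energy map first. Even for cells, experience varies between labs, and I would check a spare.

These grains, though, are dense crystals locked in quartz. There is no dried biological material to contract, and a microprobe scan like this will not pull their edges in by micrometres. The sulfur map still describes the grains as they were when arsenic was measured.

That leaves ordinary drift and any beam offset from the energy change, both of which the marker can handle. I will fit the spectra, shift one map until the titanium positions coincide, and confirm that the grain edges match as I would for any overlay. Then I will plot arsenic against distance from the edge. Nothing needs to be remeasured.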